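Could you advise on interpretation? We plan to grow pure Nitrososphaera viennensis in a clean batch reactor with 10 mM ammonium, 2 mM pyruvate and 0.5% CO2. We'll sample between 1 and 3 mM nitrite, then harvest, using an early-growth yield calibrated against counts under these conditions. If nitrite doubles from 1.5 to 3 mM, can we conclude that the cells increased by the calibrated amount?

You're inferring growth from fuel use in a fuel-rich medium, which can fail if another necessity runs out. Unnoticed shortages mislead elsewhere too: fly larvae seem indifferent to repellent bacteria on plain agar, probably because the bacteria lack nutrients to make their cues.

For your organism, the concern is pyruvate, which is consumed as it removes peroxide. Long runs need at least half as much pyruvate as ammonium, or cells can level off while nitrite keeps rising.

However, demand follows the ammonia actually oxidized, and you stop at 3 mM. In your recipe, cells track nitrite to about 6 mM, so the whole measurement falls where the calibration works. Yes, multiply the 1.5 mM increase by your yield and report that as estimated growth.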